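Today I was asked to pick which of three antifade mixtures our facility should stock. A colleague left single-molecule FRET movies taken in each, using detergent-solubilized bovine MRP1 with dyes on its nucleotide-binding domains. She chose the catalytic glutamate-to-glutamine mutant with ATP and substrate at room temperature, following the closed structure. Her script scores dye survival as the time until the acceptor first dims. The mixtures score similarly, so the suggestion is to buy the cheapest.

The script stops at the first dimming, and opening dims the acceptor too. Mutant MRP1 reopens after roughly half a minute, much like wild type. Its structure looks closed because it spends little time open. Even an immortal dye would therefore score only about thirty seconds, which could hide large differences between mixtures.

I will go back to the full traces and separate reversible FRET drops from permanent losses. For each mixture, k_bleach is the number of permanent losses while closed divided by total closed time, with segments censored at opening. I will rank those rates at matched illumination, with uncertainties, before considering price.

If we want a lasting standard, I should measure occupancy and dwells for this mutant alongside wild type with and without 1 mM orthovanadate, all in 5 mM Mg-ATP and saturating substrate. Vanadate raises MRP1's closed occupancy, but that does not establish persistence. I would need long, dim recordings, corrected by 1/τ_closed = 1/τ_observed − k_bleach, showing that it clearly outlasts the untrapped protein.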